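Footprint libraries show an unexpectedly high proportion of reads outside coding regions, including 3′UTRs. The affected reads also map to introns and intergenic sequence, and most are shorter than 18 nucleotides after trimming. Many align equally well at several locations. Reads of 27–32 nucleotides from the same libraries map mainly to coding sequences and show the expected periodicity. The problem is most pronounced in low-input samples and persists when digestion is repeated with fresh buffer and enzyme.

The excess noncoding signal is most likely a mapping artefact from very short inserts. Reads under 18 nt match many genomic sites by chance, while the periodic 27–32 nt reads show that digestion worked and the real footprints are sound.

Realign with a 20 nt minimum after adapter and UMI removal, subtract rRNA and tRNA, and require unique, end-to-end alignments with at most one mismatch. If the noncoding fraction collapses, analyse the periodic lengths and carry on.

The short inserts have two likely sources:

1. Small RNA fragments and near-empty adapter products are surviving size selection, and these take over when input is scarce. Cut 26–34 nt tightly, reduce the adapter concentration for low inputs, and gel-purify the final library well clear of the dimer band. Use the fewest PCR cycles that give a visible product.
2. Trimming is shortening good reads. Check the adapter, UMI length and quality settings against the library design.

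Looking at a few dozen raw reads will separate these, because a truly short insert runs into the adapter early. A no-input library will also reveal products that come from reagents.

If enough unique footprints remain after filtering, nothing needs remaking. Otherwise, repurify and resequence the existing libraries when duplication is low, or remake them from more material when it is high.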